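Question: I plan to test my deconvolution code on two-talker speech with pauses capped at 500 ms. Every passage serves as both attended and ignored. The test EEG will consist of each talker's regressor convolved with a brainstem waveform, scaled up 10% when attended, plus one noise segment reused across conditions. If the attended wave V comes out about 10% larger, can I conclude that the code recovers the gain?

Best answer: An unlucky noise draw is the usual worry, but both your conditions get the same one.

The design does resemble a troublesome one, in which an interrupted input drives a second, slower source that leaks into the estimate. In real listeners, 500 ms pauses evoke attention-dependent cortical responses, and deconvolution smears them across zero lag. That is why their EEG must be zeroed during either talker's long pauses.

This requires a cortex, however, and your signal contains only a brainstem waveform and noise. Nothing in it reacts separately to speech stopping or resuming, and identical passages rule out a difference in material.

So yes, that result would show recovery of the gain in this simulation. Deconvolve the full, unmasked signal and compare the maxima between 4 and 9 ms.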